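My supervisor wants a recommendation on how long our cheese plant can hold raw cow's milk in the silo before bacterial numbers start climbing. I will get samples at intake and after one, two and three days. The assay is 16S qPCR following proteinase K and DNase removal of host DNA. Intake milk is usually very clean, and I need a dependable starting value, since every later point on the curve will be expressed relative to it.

To keep intake readings above background, I should add EDTA before anything is centrifuged. Otherwise casein clots in the pellet, and briefly chelating afterward leaves roughly three- to fourfold less signal, even if the dose looks sufficient.

At every time point, I will mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then spin (13,000 × g, 20 minutes, 4 °C). This advantage is not widely confirmed, so I will split one milk between both orders, looking for Ct values about 1.6–2 cycles lower with early addition.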